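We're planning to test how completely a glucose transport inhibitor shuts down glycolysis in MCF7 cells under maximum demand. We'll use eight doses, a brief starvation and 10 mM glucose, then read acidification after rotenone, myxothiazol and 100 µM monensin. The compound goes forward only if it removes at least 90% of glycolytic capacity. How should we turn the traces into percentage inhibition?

Your decision rests on the last small part of a signal that isn't specific to your target. As a target shrinks, anything else that registers makes up more of what remains, and a reagent blank misses whatever comes with the sample. People working on fat cells know this problem. Their cells contain so little protein that albumin left over from isolation can badly inflate a protein assay.

For you, the scarce component is glycolysis at the highest doses. If other acidification persists, the curve will level off above zero, and you may reject an excellent inhibitor or go looking for a resistant transporter.

Under your conditions, MCF7 cells with no sugar at all can show an apparent capacity of 15–18% of the glucose value, even after the standard corrections. Its origin is uncertain, but it exceeds your entire 10% allowance.

Measure it on every plate, using glutamine-only and pyruvate-only wells with the same vehicle, starvation, injections and timing. Subtract cell-free background, divide by each medium's buffering power and normalise to protein. Calculate inhibition once against zero and once against that floor, which may not be identical with glucose present. If the two answers straddle 90%, measure lactate release over the same interval in vehicle, top-dose and glutamine wells before deciding.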